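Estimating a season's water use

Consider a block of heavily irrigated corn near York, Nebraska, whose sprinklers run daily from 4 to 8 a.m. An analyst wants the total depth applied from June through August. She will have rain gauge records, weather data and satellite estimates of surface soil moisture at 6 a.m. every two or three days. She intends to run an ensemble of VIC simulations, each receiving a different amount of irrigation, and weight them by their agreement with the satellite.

A quick estimate that spreads each member's water evenly through the day would overstate the season by about half. In VIC simulations of this kind, morning watering leaves the soil wetter at observation time than the same amount supplied continuously, so the members that fit best are those given too much. Weekly correlation with true irrigation remains excellent and gives no warning.

Begin by establishing the watering hours and days, because they matter most. Then measure their effect in your own model, since findings vary between laboratories.

1. Run a realistic seasonal total at a constant rate, and average surface moisture at the observation times.
2. Run the same total between 4 and 8 a.m. daily, and take the same average. Repeat for any other plausible schedule.
3. Run the constant rate with a different total, and calculate the sensitivity S = Δmoisture/Δirrigation.
4. For a roughly linear response, calculate irrigation error = (scheduled moisture − constant-rate moisture)/S.

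A tolerable error lets you keep the constant rate. If the error is too large in either direction, make every ensemble member water on the true schedule. In this setting, doing so typically leaves a bias of about 15% or less with satellite-like noise and sampling. Where the schedule cannot be learned, repeat the retrieval for each plausible one and report the spread.

Two other sources of error need attention. Noise can inflate totals even with correct timing, especially when irrigation is less than about four times rainfall. Use assimilation windows of about 24 days, which reduce that bias compared with 10-day windows but cannot repair a wrong schedule. Also compare model and satellite over similar unirrigated land. Offsets beyond 0.01 cm³/cm³ are common and move seasonal irrigation by more than a fifth.

For the York block, the hours are known. Unless step 4 shows a tolerable error, the analyst should confine all irrigation to 4–8 a.m. and sum the resulting estimates from June through August.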